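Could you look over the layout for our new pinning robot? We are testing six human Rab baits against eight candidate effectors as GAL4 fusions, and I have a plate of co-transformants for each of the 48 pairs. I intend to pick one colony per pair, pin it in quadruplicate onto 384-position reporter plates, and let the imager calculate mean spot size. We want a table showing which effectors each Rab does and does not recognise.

Change the picking step, because four pins from one colony sample a single transformant. True partners can trigger reporters in as few as 5–20% of transformants, so your layout would miss such a pair at least four times in five. Pooled inocula would hide the frequency you need.

Give each pair 96 separately picked colonies, filling twelve plates in total. Add equally large empty-vector sets for every bait and prey. Pin lightly onto plasmid-selection medium and onto medium additionally lacking histidine and adenine, with X-α-Gal.

Image everything together after three to five days. Replace mean size with the number of growing blue spots divided by viable spots. Test that fraction against both controls with Fisher's exact test, and repeat promising pairs from new transformations, particularly as you are making many comparisons. Accept reproducible excesses, checking the sparse ones biochemically. Enter 0/96 as "not detected", with an upper limit near 3%.

Support for those low percentages is slim, so pilot a biochemically established Rab pair to see how yours behave.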